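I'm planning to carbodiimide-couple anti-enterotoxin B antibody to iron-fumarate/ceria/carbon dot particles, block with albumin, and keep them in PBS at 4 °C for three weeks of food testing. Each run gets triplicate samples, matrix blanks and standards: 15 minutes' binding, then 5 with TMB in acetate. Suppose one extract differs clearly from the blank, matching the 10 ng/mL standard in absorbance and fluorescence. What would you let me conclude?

The obvious reading is that the extract contains about 10 ng/mL of enterotoxin B. It separates clearly from the matrix blank and lands on a standard, so you aren't extrapolating or trying to interpret something buried in noise.

What gives me a moment's pause is the three weeks in PBS. Phosphate can attack iron carboxylate frameworks and bind to ceria, particles can aggregate, and antibody can lose some activity. The probe might well give different raw readings on day twenty than on day one. If you were reading a late sample against an early calibration, lost oxidase activity could look like inhibition by toxin.

But could ageing produce your result? It would have to affect the sample wells differently from the blanks and standards, and you're running all of them together with the same stored probe. If catalysis has weakened, the blank shifts too. If antibody binding has weakened, the 10 ng/mL standard loses response along with the sample. Any further ageing during a twenty-minute assay is negligible and shared. Severe deterioration would flatten the curve until the standard became hard to distinguish from the blank, whereas yours is clearly separated. That tells me the probe still responded at the relevant concentration on the day you used it.

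The matrix blank also accounts for the food's ordinary background. Agreement between absorbance and fluorescence is a useful check on the optical readings, although both follow the same TMB reaction, so I'd count them as one assay.

So the straightforward reading holds. I'd let you conclude that the extract is positive for enterotoxin B by this assay, at approximately 10 ng/mL. Give the uncertainty from your triplicates and that run's curve, and apply your extraction and dilution factors to express it per gram of food.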